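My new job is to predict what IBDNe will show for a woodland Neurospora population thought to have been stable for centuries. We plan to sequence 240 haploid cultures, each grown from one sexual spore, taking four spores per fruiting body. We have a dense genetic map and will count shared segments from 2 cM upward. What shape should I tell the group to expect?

Spores from one fruiting body usually have the same parents, so little clusters of immediate kin will sit inside a supposedly random sample. Estimates along a fitted curve depend on one another, and the strain of accommodating unusual data at one end can show up somewhere in the middle.

I couldn't deduce where, but malaria parasite simulations give a lead. There, segments inherited from an ancestor less than 1.5 generations ago are partly responsible for a dip about 20 generations back, even when accurately called. Our stable fungus might likewise appear to crash and recover. Other labs don't consistently find this, and Neurospora needs its own benchmark.

I'll tell the group to expect a broadly level curve, possibly with a false dip caused by siblings. To check, I'll simulate constant size with our map, markers and four-spore families, and use the saved genealogies to drop segments younger than 1.5 generations. If siblings matter, the dip should shrink for both true and called segments. Our cultures allow only rougher pruning by total sharing, which I'll calibrate there at thresholds from a half down to a quarter. I won't lengthen the cutoff to smooth the curve, because that keeps the siblings' long segments and discards evidence about older generations.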